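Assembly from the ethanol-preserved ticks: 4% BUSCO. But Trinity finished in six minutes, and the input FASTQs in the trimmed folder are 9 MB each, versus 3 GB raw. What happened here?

You lost about 99.7% of the data before assembly, so the 4% BUSCO says nothing yet about the ticks. My first bet is that the trimming job died early or the folder holds the wrong outputs, such as a test subset or unpaired reads. Count the reads in the raw and trimmed files, then read the trimming log.

If the log has no final summary, or its input count is far below the raw count, look for a time limit, full disk or subsampling option, and rerun. Running gzip -t will catch truncated compressed files. If the log says most pairs survived, find those outputs and correct Trinity's paths.

If the reads really were discarded, run FastQC on the raw files. Normal reads implicate the settings, such as a minimum length above the read length or the wrong quality encoding. Early adapter sequence means short inserts, which is plausible with degraded RNA. Try fastp on a million pairs with adapter detection, a minimum length of 35 and gentle quality filtering. Good libraries should retain over 80%.

If adapters begin at the first base, you have mostly dimers and need a bead cleanup and resequencing, or new libraries. Otherwise, retrim everything and run Trinity in a fresh output directory, so that it doesn't resume from the old checkpoints.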